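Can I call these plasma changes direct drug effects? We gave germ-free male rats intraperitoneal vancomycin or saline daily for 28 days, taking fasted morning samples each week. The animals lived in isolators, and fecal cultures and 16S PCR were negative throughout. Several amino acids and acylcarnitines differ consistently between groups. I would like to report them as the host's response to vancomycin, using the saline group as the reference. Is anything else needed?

Go ahead and report them as host responses, using the saline comparison you planned.

That reading becomes unsafe when injected animals carry gut bacteria. In conventional rats, repeated intraperitoneal vancomycin can lower secondary bile acids and hippuric acid in a pattern resembling oral treatment, possibly because some drug enters the intestine despite mainly renal clearance. Injection alone therefore cannot establish that a change is independent of microbes. Your rats, however, were germ-free and stayed that way. Any vancomycin reaching their intestines had no community to disturb, so fecal drug assays would not alter your attribution.

Analyze log concentrations with treatment and day as fixed effects and rat as a random effect. Estimate the contrast between vancomycin and saline for each metabolite, give confidence intervals, and adjust for multiple testing. Look at kidney injury markers as you normally would with this drug, because a host response can include impaired renal function. For that reason, "host-mediated" is more accurate than "direct." State also that the conclusion applies to germ-free rats, whose physiology differs from that of colonized animals.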